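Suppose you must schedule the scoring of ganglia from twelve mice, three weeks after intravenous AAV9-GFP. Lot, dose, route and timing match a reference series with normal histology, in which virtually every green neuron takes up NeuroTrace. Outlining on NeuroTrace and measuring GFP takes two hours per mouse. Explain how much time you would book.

Model answer. The workload depends on whether a single identifying stain finds the treated cells. Markers can fail in altered cells, as when some brain immune cells lacking an actin regulator inexplicably lose their usual surface label. High-dose intrathecal AAV9-GFP raises this problem: some bright neurons lack NeuroTrace, probably owing to overexpression, and others are replaced by satellite cell nodules. That calls for a GFP search and lesion scoring.

Such bias needs neurons that have lost their stain or died. The reference series shows retained staining and healthy tissue under these very conditions, so NeuroTrace outlining is adequate.

I would book 24 hours. Each animal would get one blinded round of outlining with GFP hidden, followed by measurement against a common threshold from untransduced ganglia.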